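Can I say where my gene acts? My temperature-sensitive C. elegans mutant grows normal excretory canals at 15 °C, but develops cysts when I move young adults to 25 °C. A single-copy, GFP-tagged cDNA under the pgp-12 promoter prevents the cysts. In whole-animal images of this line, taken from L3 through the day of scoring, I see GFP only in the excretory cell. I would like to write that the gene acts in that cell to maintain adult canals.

Rejecting this rescue just because it uses pgp-12 would discard good evidence. Reporters for pgp-12 and glt-3 are also expressed in other embryonic tissues, so rescue of a hatching defect cannot establish autonomy. That would call for a cleaner driver, such as T28H11.8, or cell-specific depletion. Your mutants, however, lose gene function only as adults, and you have imaged the rescuing protein before and throughout that period. Embryonic expression cannot explain your result. Go ahead and report that expression in the excretory cell is sufficient to maintain adult canals.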